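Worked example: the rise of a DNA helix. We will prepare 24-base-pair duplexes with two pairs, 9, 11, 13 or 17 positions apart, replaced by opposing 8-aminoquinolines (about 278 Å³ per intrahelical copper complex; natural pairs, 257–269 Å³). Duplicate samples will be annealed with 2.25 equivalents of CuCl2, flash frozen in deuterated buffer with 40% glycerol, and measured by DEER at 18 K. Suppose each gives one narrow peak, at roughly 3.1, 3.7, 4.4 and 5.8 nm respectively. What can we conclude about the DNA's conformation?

The distances grow by 2.7 nm over eight steps, giving about 0.34 nm per base pair, as expected for B-DNA and well above A-DNA's roughly 0.26 nm.

The artificial pairs could mislead us if they distorted the helix or moved independently. However, they are only about 3–8% larger than natural pairs, and loose labels would give broad or multiple peaks. Any local distortion would also be shared by all four duplexes, shifting the intercept while leaving the slope to report on the added natural pairs. Here the line passes almost through zero, so even that offset is small.

The straightforward reading holds: these frozen duplexes have the rise of B-form DNA.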